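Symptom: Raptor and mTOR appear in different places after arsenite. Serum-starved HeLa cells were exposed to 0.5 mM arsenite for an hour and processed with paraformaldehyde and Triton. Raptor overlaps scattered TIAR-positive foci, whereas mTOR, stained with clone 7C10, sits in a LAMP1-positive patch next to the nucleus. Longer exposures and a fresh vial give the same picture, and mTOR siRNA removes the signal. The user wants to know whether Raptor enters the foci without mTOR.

Likely cause: The mTOR antibody is showing only one pool. Clone 7C10 detects mTOR on lysosomes but can miss it in stress granules. When granules contain Raptor and seem to lack mTOR, suspect the antibody first. The siRNA result confirms that the patch is mTOR, but says nothing about protein that never stained.

Remedy: Repeat the experiment with a second mTOR antibody.

1. Obtain one demonstrated to stain granules, such as Santa Cruz sc-1549-R. Failing that, try antibodies to several different epitopes on arsenite-treated cells.
2. Keep 7C10 for lysosomes. Switching entirely to the granule antibody could falsely suggest that mTOR has left them.
3. Prepare sister coverslips for untreated and stressed cells. Stain one with 7C10 and LAMP1, and its sister with sc-1549-R and TIAR. Both primaries are rabbit, so an anti-rabbit secondary could not distinguish them if mixed. Add the other marker where hosts allow.
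4. Repeat Raptor staining on its own pair.
5. Calculate enrichment in each marker mask over adjacent cytoplasm, one antibody at a time. Their relative brightness cannot tell you how total mTOR is divided.

Expected outcome: Lysosomal mTOR should cluster beside the nucleus in most stressed cells and only a minority of untreated ones. Granule mTOR and Raptor should lie outside that cluster. Raptor leaves lysosomes while 7C10 staining persists, so the patch does not establish intact mTORC1.

Confirmation: Run the knockdown with both antibodies and make sure that the signal within granules falls. Depleting RagA and RagB should disperse the lysosomal signal.

Limits: Support for the antibody difference is qualitative. Epitope accessibility is an untested explanation, and cross-reactivity remains possible, which makes the granule knockdown important. Recheck the patterns whenever you change the cells, stress or fixative.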